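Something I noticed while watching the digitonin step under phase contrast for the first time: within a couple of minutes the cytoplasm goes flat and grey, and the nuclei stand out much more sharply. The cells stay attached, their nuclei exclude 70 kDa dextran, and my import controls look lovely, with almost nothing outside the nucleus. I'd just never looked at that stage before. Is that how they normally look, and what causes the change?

Yes, that's just how properly permeabilized cells look. Phase contrast shows differences in refractive index, which largely reflect protein concentration.

- The cytoplasm goes flat and grey because digitonin perforates the cholesterol-rich plasma membrane, letting soluble protein escape and buffer replace it.
- The nuclei stand out because their cholesterol-poor envelope is spared and they keep most of their dense contents, now seen against emptier surroundings.

Your dextran exclusion and import controls confirm that the dose is right, so carry on as you are. The change also makes a handy endpoint for a new digitonin batch or cell line: watch one coverslip, and wash as soon as nearly all the cells have turned.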